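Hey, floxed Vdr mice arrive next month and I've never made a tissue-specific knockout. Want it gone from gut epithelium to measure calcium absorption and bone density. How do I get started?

Order constitutive Villin-Cre now, on a matching background. I'd choose JAX 021504, since the Robine line (20Syr) can leave undeleted patches that may absorb enough calcium to hide a phenotype. Cross it to your floxed mice, then breed Cre-positive flox/+ males to flox/flox females. A quarter will be knockouts, and crossing those males to flox/flox females gives half knockouts and half littermate controls. Allow about nine months.

Genotype ear clips for Cre, flox and the deleted allele to catch germline recombination. Deletion varies between alleles and labs, so before expanding, check that VDR-positive crypts are nearly absent in Swiss rolls from duodenum to colon. Confirm reduced Trpv6 and S100g in isolated duodenal epithelium.

Start with 10 to 12 per genotype per sex. At around 12 weeks, measure absorption by oral calcium-45, bone by microCT, and serum calcium and PTH. Use a defined diet with about 0.5% calcium, since calcium-rich chow can mask the phenotype.

Choose Villin-CreERT2 if you need adult deletion, giving controls tamoxifen too because it affects bone.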